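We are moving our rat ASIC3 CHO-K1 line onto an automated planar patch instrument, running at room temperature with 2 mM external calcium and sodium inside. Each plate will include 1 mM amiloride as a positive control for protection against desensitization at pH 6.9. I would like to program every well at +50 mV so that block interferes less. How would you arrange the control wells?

At +50 mV your control will look nearly inactive, even on a good plate. Amiloride still slows open-state desensitization there, but its shift in steady-state desensitization almost vanishes, most likely because that effect relies on the pore.

Split a pilot plate into vehicle and amiloride wells at both −70 and +50 mV, all sharing the same internal solution and calcium. Apply pH 6.9 for 20 seconds, then drug-free pH 6, and normalize to responses from pH 8. Once vehicle wells agree across voltages and amiloride protects at −70 mV, run production plates at −70 mV.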